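The S94A mutant of the gene regulator YAP is supposed to tell us whether a response needs its partner TEAD. Unfortunately, it associates poorly with another partner, SRF, as well. In mammary cells it can make TEAD look indispensable for responses that grow stronger when TEAD itself is depleted.

Virologists meet the same trouble with an RNA-export protein called Rev. The mutation used to keep its copies apart also leaves it in the wrong compartment, so even RNAs that tolerate poor self-association go unexported. Both tools do double damage, and inflate the importance of their intended target.

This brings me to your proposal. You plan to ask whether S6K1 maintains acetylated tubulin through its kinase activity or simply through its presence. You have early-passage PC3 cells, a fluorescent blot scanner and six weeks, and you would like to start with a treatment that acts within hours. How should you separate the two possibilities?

You too need to disable one job of a molecule whose jobs may be coupled. A fast treatment suggests PF-4708671, which would be your S94A. If it also disturbs another role, or displaces the protein as happens with Rev, you will award catalysis the whole effect.

There is good reason for caution. Unlike stress, which lowers both activity and Thr389 phosphorylation, this inhibitor leaves the idle kinase hyperphosphorylated. Expect acetylation to decline, possibly because dephosphorylated, cytoplasmic S6K1 is what maintains it.

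Run a three-hour dose series and a 10 µM time course against vehicle, following phospho-S6, phospho-Thr389 and acetylation together. Measure nuclear and cytoplasmic S6K1 as well. Then, before claiming any need for catalysis, deplete S6K1 and compare rescue by kinase-dead, non-phosphorylatable and phosphomimetic variants.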